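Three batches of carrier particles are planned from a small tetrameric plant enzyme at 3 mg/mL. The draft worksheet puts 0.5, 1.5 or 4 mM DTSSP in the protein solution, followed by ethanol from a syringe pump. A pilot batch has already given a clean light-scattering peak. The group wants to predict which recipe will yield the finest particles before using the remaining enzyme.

At constant packing, a particle built from n equal clusters has a diameter proportional to the cube root of n. Ethanol brings clusters into contact, and DTSSP plausibly makes temporary contacts permanent. More reagent then means higher n, so even the lowest planned dose may enlarge the particles.

Therefore, assemble with ethanol alone. Collect the particles by centrifugation, redisperse them in amine-free aqueous buffer, and fix them there with 5 mM DTSSP. Bridging is unproven and the trend comes from one protein, so compare replicate batches with the pilot recipe, confirming that the cores survive redispersion.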